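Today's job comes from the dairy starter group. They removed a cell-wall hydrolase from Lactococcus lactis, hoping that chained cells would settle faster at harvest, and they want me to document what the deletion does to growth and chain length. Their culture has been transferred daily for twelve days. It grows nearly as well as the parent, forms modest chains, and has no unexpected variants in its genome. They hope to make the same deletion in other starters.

A quick report saying that this deletion costs little growth could credit the deletion with a mildness the culture acquired over twelve transfers. The group might then find their next freshly made strain barely grows. Amidase mutants can improve greatly within about five passages without any suppressor being detected. I know of that only as a qualitative finding in another species, so I have to check whether it applies here.

The essential thing is to measure new isolates against their own descendants. I will ask for vials frozen at isolation and, failing that, remake several independent mutants. Pinpoint and tacky colonies go into the freezer with the rest, and my passage tally starts during construction.

That same day I will note growth, texture and cell shape on agar. Starting in liquid could lose the worst affected isolates.

Next, mutants and parent go through the group's transfer routine until they match the working culture, meaning twelve transfers plus its construction steps. I will bank intermediates, then revive early and late vials together with minimal outgrowth.

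I will skip the vortex and count cells per chain by phase contrast, recording clumps as well. I care most about the long tail, since short chains may be common throughout. Electron microscopy could leave the tangled long ones out.

Growth, texture, chaining and settling each need a separate column, because one staying constant does not vouch for the others.

I will sequence early and late cultures and put the gene back. That addresses extra mutations and causation, although it cannot establish that severity stayed the same.

If the traits soften, the group gets both descriptions with transfer numbers, and the earliest stands as my estimate of the deletion's effect. Traits that match across stages can be measured in their current culture. Changes during the first colony's growth would remain possible, and inducible depletion could probe them. Should early material prove unobtainable, I will label the results as coming from a passaged strain with no detected secondary mutations and warn that new constructs may be sicker.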